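The genetics program BAPS asks you for a maximum number of clusters. You enter something generous, run it ten times, and keep getting the same answer. But that number also governs how finely the sample is first divided, so with a large dataset all ten runs can overlook the same small populations.

Now picture sizing long CAG repeats from brain DNA. You can inject one PCR product again and again and admire its peaks. Make a new reaction and they shift, possibly because only a few long templates get amplified. In each case, something was settled at the outset, and the repeats never reopened it.

Let's take that to the microscope.

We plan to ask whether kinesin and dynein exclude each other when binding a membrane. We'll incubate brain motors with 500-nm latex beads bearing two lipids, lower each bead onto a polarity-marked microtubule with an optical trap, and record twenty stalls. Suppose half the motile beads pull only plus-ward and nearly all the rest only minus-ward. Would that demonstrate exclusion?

What was settled at the outset here? Which face points down. That is our initial partition, our single PCR, and the twenty stalls are our reruns. Motors on roughly a twelfth of the surface can reach the microtubule, and their grip, together with the coverslip, probably stops the bead from turning freely. You can't rely on diffusion through the lipid to bring in the others. Beads carrying both motors can produce exactly this result, and we'd be announcing an exclusion that doesn't exist.

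All we could report is which motors engaged in each bead's one orientation. To ask what it carries, lift it clear, switch off the trap for a moment, watch it tumble, then catch it and test it on the same microtubule. Twenty stalls make one trial, and the new placement makes a second. True exclusion predicts no reversals. If all beads carry both, with our even split and independent placements, expect about half to reverse on that second trial.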